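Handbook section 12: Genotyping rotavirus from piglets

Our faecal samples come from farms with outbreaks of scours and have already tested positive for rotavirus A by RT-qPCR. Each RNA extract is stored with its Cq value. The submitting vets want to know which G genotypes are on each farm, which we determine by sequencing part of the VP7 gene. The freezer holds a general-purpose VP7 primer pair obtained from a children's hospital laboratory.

Use a pool of primers fitted to pig strains. A pair validated on human strains may bind pig lineages so poorly that even abundant RNA gives no product. Making that pair more degenerate dilutes the variants that actually match.

1. **Align recent regional pig sequences, one alignment per lineage.** A single overall consensus hides the differences that stop priming.
2. **Design a separate pair for each lineage.** This step matters most. Match the 3′ ends closely, because extension starts there. Allow few degenerate positions, and relocate any primer that fits badly.
3. **Span about 180–230 bases.** Short products amplify readily, but confirm that the region distinguishes the genotypes.
4. **Combine the pairs in one-step RT-PCR at 0.2 µM per primer.** Each sample then meets its matching pair. Heat-denature and chill the RNA before adding enzymes, because it is double-stranded.
5. **Run a starting programme.** Use 48°C for 30 minutes and 94°C for 2 minutes, then 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes. Enzymes differ, so adjust for the kit.
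6. **Gel-purify, sequence and compare with references.** Purification removes stray products that spoil reads. Fine classification needs longer sequences.
7. **Test strong failures on another segment.** If that amplifies, the RNA is usable, so examine primer fit before repeating.
8. **Pilot every lineage across the Cq range.** Multiply each Cq band's success rate by its sample count to forecast yield. This approach rests on limited experience with swine influenza, so run the hospital pair alongside to measure any gain.

When labels alone are wanted, start with genotype-specific multiplex RT-qPCR if a validated assay exists, since it generally copes better with weak samples. Sequence its dropouts to update the assay, and confirm that both methods agree on a subset.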